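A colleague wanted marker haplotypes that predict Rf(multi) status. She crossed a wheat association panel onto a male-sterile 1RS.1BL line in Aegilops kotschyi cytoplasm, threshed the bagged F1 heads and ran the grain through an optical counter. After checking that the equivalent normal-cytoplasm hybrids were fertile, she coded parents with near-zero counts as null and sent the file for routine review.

Near-zero counts can arise either from a nonrestoring allele or from a working one that fails to restore in that particular F1. Normal-cytoplasm hybrids are fertile in both cases, so the null codes are premature. She should pollinate those F1s with the 1RS.1BL maintainer, select 1B + 1RS.1BL offspring and score bagged heads against a known single-dose restorer. About two seeds per spikelet indicates functional Rf(multi). Limited evidence makes this recovery the likeliest result, despite the unchanged dose. Only sterility that survives further backcrosses and a second tester deserves a null code.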